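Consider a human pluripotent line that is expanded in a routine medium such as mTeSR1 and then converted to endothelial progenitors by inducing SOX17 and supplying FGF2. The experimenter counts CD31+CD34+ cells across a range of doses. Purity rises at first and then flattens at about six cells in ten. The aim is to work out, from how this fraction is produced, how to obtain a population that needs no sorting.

Write the measured fraction as P(m, i, t), where m is the maintenance history, i is the induction recipe and t is the harvest day. A dose series varies i while leaving m fixed. Its plateau therefore marks the limit for cells with that history, which may be well below the limit for the line.

History does matter in this conversion. Cells adapted to albumin-free E8 can approach nine in ten, while extra FGF2 does not bring unadapted cells to that level. It follows that m should be changed before doses are raised again, and that the quantity to measure is:

Gain = P(E8, i, t) − P(original medium, i, t).

1. Establish the two histories. Thaw with overnight Y-27632, allowing recovery in the original medium if needed. Then grow one branch in E8 for several passages before banking or conversion. Three is a reasonable guess, with no proven minimum.
2. Hold i constant and sufficient. From day 0, give both branches Advanced DMEM/F12, GlutaMAX, ascorbic acid and at least 500 ng/mL doxycycline, inducing for at least four to five days. Replate more sparsely on day 2, and provide 25–50 ng/mL FGF2 from then to harvest.
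3. Match t. Sample both on days 5–8 for CD31/CD34 and VE-cadherin, with no-doxycycline and no-FGF2 controls. CD31 is essential because the other markers can appear without it.
4. Calculate the gain in independent runs, and adopt the better medium and harvest day.
5. Verify the product by acetylated LDL uptake, tube formation and TNF-α-induced ICAM1. Extend cultures in EGM-2 with SB431542, where maturing cells lose CD34 and P ceases to measure purity.

The gain may be around 30 percentage points, but that expectation rests on just one embryonic line. A positive gain also cannot single out albumin, because several ingredients change together, and it says nothing about other differentiation methods.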